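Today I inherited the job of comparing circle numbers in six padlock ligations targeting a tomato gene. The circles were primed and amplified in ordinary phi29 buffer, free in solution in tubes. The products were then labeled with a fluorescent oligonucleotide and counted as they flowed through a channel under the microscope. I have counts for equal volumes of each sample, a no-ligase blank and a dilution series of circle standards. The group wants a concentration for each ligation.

Before converting these counts, I should consider whether the buffer could have distorted them. That happens when products grow while tethered to streptavidin-coated glass. There they spread into faint shapes with several peaks, and get overlooked or counted in pieces. For such a slide, I would want 15% PEG 4000 present during amplification.

These products grew in solution and were counted in flow, so they had no coated surface to spread over as they formed. Long DNA strands coil on their own in solution. The evidence on adding PEG to solution reactions is only preliminary, but it suggests no benefit, and I have no reason to repeat the amplification.

I will analyze the counts as usual. I will subtract the blank, plot the standards against concentration on log-log axes, and check that the slope is near one. Then I will read each sample from the linear range and multiply by its dilution factor. Anything above that range gets diluted and recounted. I will report the values as circle concentrations, which is what the group asked for.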